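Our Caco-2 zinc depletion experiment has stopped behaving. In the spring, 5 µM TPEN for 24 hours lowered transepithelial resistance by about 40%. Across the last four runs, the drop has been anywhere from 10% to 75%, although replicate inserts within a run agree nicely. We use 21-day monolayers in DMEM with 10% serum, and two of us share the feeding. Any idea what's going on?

My best bet is that the amount of zinc in your medium is varying between runs. Medium with 10% serum typically contains a few micromolar zinc, and TPEN binds it one to one, so 5 µM sits where a small change can leave either almost no free chelator or plenty. Agreement between replicate inserts points to something shared by the whole run.

These are the causes I'd consider, in order:

- The serum lot or medium batch may have changed. Check your records against the four runs, then reserve one lot and measure its zinc if you can.
- You may be feeding differently. Adding TPEN to spent medium rather than fresh, or leaving different residual volumes, changes the ratio of chelator to zinc. Agree on a final feed 24 hours before treatment, then replace both compartments with fixed volumes from one TPEN master mix.
- The TPEN stock may be inconsistent through precipitation or repeated thawing. Make a fresh 10 mM stock in dry DMSO, freeze single-use aliquots, and avoid pipetting submicroliter volumes.
- The monolayers may differ. See whether the drop tracks passage number or starting resistance. If it does, thaw a vial close to the spring passage and test for mycoplasma.

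The quickest way to separate these is one plating treated with 0, 2.5, 5, 7.5 and 10 µM TPEN, comparing old and fresh stocks and any serum lots you still have. Include TPEN with equimolar zinc, which should prevent the drop. A curve that shifts with serum implicates zinc content, while a shift with stock implicates the TPEN. If neither matters, have each person feed half of the next plating. Read resistance at a consistent temperature and subtract blank inserts, since cooling raises the readings.

If the response remains too steep to control, switch to Chelex-treated serum, restore calcium, magnesium and the other trace metals, and add back defined zinc for controls. Depletion may take several days, but it is usually easier to reproduce.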